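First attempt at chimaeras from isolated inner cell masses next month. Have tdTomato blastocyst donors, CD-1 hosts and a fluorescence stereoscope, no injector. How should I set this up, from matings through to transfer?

Aggregate each E3.5 ICM with one E2.5 eight-cell host, which needs no injector. Pair donors on Sunday night, hosts on Monday, and oestrous CD-1 females with vasectomised males on Tuesday. You then aggregate on Thursday and transfer on Friday. Aim for 30 aggregates and three plugged recipients.

On Wednesday, press wells into a dish with a darning needle and equilibrate KSOM drops under embryo-tested oil at 37°C in 5% CO2. On Thursday, flush donor uteri and host oviducts with M2. Remove zonae in acid Tyrode's, washing the moment they dissolve.

Incubate fluorescent blastocysts in anti-mouse serum for 30 minutes, wash well, then give them 15 to 30 minutes in guinea pig complement. Start both at about 1:5 and titrate on spares. Strip the lysed trophectoderm with a narrow, polished pipette. If the complement disappoints, try another lot or dissect with fine glass needles.

Nestle each ICM against its host and check contact after an hour. If they integrate poorly, sandwich the ICM between two hosts. Next day, select blastocysts and compact morulae with internal red cells, keeping illumination brief, and transfer six to eight per uterine horn into the 2.5 dpc recipients. Expect pups 17 days later.

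Rehearse once without transfer, including zona-free hosts alone to distinguish culture problems from ICM damage.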